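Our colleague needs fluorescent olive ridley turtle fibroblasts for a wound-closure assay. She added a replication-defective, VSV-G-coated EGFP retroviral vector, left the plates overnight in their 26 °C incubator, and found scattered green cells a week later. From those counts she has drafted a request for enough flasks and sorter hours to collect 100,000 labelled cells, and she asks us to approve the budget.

Mammalian retroviral vectors transduce poorly at 26 °C, even when the cells thrive there, so her counts probably inflate the budget. She should infect at 37 °C for 12–20 hours, replace the medium, and resume culture at 26 °C. Sea turtle fibroblasts can withstand this brief warming, and perhaps a third may become labelled. Evidence is limited, so she should first compare 26, 30 and 37 °C at equal dose, checking survival and regrowth. She can then budget to sort 100,000 divided by the new positive fraction, plus losses.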